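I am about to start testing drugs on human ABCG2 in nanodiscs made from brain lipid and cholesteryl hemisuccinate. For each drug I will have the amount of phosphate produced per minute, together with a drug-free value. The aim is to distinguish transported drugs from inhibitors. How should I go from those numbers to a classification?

That phosphate comes from ATP turnover, which runs quickly in these discs even without drug, so your numbers show changes in cycling without showing what moves. Transported topotecan, at 50 µM, lowers turnover in such discs while raising it in liposomes. A decrease alone therefore cannot identify an inhibitor.

Take any drug giving a decrease into liposomes, and compare it with their own untreated rate. Then test its uptake with and without ATP. Validate that assay for the drug, as no signal does not necessarily mean no transport. Count ATP-dependent accumulation as transport.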